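A pass mark based on typical specimens will fail real ones that happen to look different, and its mistakes will cluster in that group.

Consider DNA from roots rich in phenolic compounds. Extracts made with an inhibitor-removing kit can have dreadful absorbance ratios yet amplify fungal targets, because what absorbs ultraviolet light need not block polymerase. The ratio is only a proxy, and a trial PCR tests the rejects directly.

**Exercise**

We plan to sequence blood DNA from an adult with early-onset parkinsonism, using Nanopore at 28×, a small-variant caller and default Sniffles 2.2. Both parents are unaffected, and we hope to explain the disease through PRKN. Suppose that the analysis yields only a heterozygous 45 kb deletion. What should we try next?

**Solution**

A ratio also decides what survives here, so examine the rejects first. For deletions over 50 kb, Sniffles divides central by flanking depth and tolerates about 0.66. True heterozygotes should give 0.5, leaving little room for uneven coverage. Like a usable extract, a real deletion can fail, making this patient seem merely a carrier.

One correct call can coexist with a missed, larger deletion on the other allele, so the genotype remains undetermined. Your direct test is binned depth across the gene and a few megabases around it. Rerun with `--long-del-coverage 1.5`, verify additions against depth and junction reads, and phase any pair. Waiving the rule rescues extracts, but large gains can stay uncalled after tuning and realignment, so look for plateaus at 1.5 or 2 times baseline.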